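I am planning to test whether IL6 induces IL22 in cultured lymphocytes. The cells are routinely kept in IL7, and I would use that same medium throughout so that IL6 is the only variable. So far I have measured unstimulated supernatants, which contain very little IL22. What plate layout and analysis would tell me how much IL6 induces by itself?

Subtracting a baseline removes what a supplement does alone, but leaves anything it does jointly with the stimulus. IL7 can give little IL22 while amplifying IL6, so you need to vary both. This is established only in one lymphoma line, and its size in your cells is unknown.

Wash the cells into IL7-free medium and dilute your stimuli in it. Lay out 0, 1, 10 and 50 ng/ml IL6 and a positive control twice, restoring maintenance IL7 to just one set. Read IL22 and viable counts a day later.

Subtract each set's own zero-dose mean. The set without IL7 estimates what IL6 does by itself, allowing for possible earlier priming. Any reproducible excess in the other set is the interaction. An early absence of interaction is not final.

Because poor survival can create the same pattern, compare output per viable cell and make sure the deprived cells answer the positive control. If they decline, shorten the incubation or supply just enough IL7 to sustain them, and state that the response is conditional on it.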